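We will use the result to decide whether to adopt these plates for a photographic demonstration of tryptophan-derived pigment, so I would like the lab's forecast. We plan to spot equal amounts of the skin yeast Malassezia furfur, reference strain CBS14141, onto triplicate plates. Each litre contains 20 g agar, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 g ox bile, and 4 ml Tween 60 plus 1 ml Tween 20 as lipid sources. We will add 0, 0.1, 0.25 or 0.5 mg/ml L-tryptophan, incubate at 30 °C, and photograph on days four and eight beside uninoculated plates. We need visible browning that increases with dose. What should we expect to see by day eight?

Malassezia furfur makes brown indole pigments most readily when tryptophan is its main nitrogen source, so the first concern is whether something in your recipe would compete with it. You have no peptone, yeast extract or ammonium salt. Ox bile brings some nitrogen, largely as glycine and taurine bound to bile acids, but the medium remains poor in readily available nitrogen. With glucose and Tweens supplying carbon and lipid, the yeast has good reason to consume tryptophan, and suppression seems unlikely.

Too little substrate could also leave the plates pale. Your additions correspond to about 0.5, 1.2 and 2.4 mM, so a 25 ml plate at the top dose holds about 12 mg. Conjugated pigments absorb strongly, and tryptophan can diffuse towards the spot throughout the eight days, so converting a modest fraction should give visible colour. The lowest dose supplies only a fifth as much and may be hard to distinguish from zero, especially on day four.

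Browning could conceivably arise without the yeast, since bile is yellowish brown and tryptophan can discolour through oxidation or reaction with glucose. However, the bile is constant across doses, and those reactions are slow at 30 °C. Any background should also be evenly spread and appear on your uninoculated plates, whereas yeast pigment should be strongest in and around the spots.

Finally, more tryptophan means more nitrogen, so thicker growth could contribute to a darker appearance. That would matter if you were measuring pigment per cell. But extra cells alone would give a denser cream spot, without turning the surrounding agar brown, and your demonstration only needs total visible pigment to rise.

By day eight, I would expect pale, limited growth without tryptophan, a faint tint at 0.1 mg/ml, clearer browning at 0.25, and the darkest colour at 0.5, probably with a diffusing halo. I am reasonably confident of that trend, though less sure that every neighbouring pair will look distinct. Go ahead with the plates as planned.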